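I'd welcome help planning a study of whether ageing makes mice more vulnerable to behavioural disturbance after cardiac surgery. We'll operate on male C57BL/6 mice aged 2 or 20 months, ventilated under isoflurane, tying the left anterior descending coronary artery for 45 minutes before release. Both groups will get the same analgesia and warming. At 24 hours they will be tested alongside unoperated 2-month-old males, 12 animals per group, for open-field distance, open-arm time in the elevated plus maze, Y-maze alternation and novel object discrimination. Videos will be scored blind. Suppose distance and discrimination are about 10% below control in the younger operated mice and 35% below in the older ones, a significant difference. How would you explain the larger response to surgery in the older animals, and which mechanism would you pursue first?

These results would not show a larger response to surgery in the older mice, so I would not pursue a mechanism yet.

Your only controls are young. Unoperated 20-month-old C57BL/6 mice commonly move less and often discriminate objects less well than 2-month-olds. If age alone lowered scores by about 28%, the same 10% surgical decline would produce your 35% deficit, and a baseline gap of that size is plausible.

Add unoperated 20-month-old males and test the age-by-surgery interaction, ideally with sham groups at both ages to separate cardiac injury from thoracotomy and anaesthesia. Record total object exploration, since sluggish mice give unreliable discrimination scores. If the interaction holds, start with hippocampal inflammation.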